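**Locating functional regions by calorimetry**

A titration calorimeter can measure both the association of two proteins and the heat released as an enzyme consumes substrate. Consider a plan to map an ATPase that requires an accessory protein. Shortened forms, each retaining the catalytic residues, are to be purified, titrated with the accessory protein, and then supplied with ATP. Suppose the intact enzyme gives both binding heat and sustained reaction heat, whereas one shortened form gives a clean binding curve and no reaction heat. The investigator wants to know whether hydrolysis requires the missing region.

An activity measurement describes a protein as it was prepared, and a truncated enzyme can bind its partner without being in a working state. The established example is the ExoS catalytic domain, produced in E. coli and assayed in vitro. With its C-terminal tail, it is activated by mixing with 14-3-3β. Without the tail, it still binds, but is inactive after mixing and active after co-expression. The likely explanation is that the partner shields an aggregation-prone surface while the enzyme is being made.

A binding titration is a mixing experiment, since the proteins start in separate solutions. A good curve therefore does not settle the question, however precise the instrument. Nor does the intact control, because removing a region can change how the remainder folds or survives on its own. The frequency of such false negatives beyond that ExoS truncation is not established, and the ATPase should be tested directly.

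1. Co-express the shortened ATPase with its accessory protein, and purify the two as a complex. This is the decisive step, even when binding is tight.
2. Produce the same truncation alone, in the same strain with the same induction, and add the accessory protein after purification.
3. Co-express and purify a catalytically dead mutant with the accessory protein. Contaminating ATPases also release heat, and this sample measures their contribution.
4. Bring all samples to the same enzyme concentration and excess of partner, supply ATP, and record the reaction heat under identical conditions.

When both preparations of the truncation are inactive, report that the deletion abolishes detectable activity under the conditions tested. When only the co-expressed preparation shows activity beyond that of the dead mutant, treat the mixing result as a false negative and map the region as not required for hydrolysis in vitro.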